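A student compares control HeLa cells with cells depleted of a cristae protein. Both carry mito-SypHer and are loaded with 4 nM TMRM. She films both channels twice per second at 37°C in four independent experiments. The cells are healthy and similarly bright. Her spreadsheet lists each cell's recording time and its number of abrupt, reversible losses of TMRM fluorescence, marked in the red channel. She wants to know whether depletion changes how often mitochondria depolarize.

Counts like these arise because TMRM accumulates in polarized mitochondria, leaves when the potential briefly falls, and returns as it recovers. The same event usually makes the matrix more alkaline, which SypHer displays as a flash.

Question 1. When would a simple event count misrepresent depolarization frequency?

It would mislead if the events counted were pH flashes and some depolarizations failed to produce one. Flash frequency is depolarization frequency multiplied by the fraction that flash. Losing a protein such as OPA1 can nearly abolish that fraction while the electrical events carry on. Someone comparing flashes therefore needs to record both probes, detect events in TMRM, and report both factors.

Question 2. Does that difficulty affect this spreadsheet?

It does not, because she marked the events in TMRM. Each detectable depolarization entered her count whether or not the pH responded. Her measurement already matches her question, so the ordinary comparison of rates is right. Scoring the accompanying flashes would address a further question about the pH response, but would leave these rates unchanged.

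Question 3. How should she finish the analysis?

She should make the routine checks that her threshold came from baseline noise, that each synchronously dimming region was counted once, and that the mitochondria stayed in focus, which the SypHer images will show. She then divides each cell's count by its minutes of recording, keeping cells without events as zeros. Roughly 60–200 depolarizations per condition is a reasonable total. Finally, she summarizes the rates within each experiment, compares the groups across the four experiments, and reports the difference with its uncertainty. A difference points to altered event initiation.

Reports on these events are mixed between laboratories, and there is no universal detection threshold. She should inspect some raw traces and confirm that her conclusion survives a modest change of cutoff.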